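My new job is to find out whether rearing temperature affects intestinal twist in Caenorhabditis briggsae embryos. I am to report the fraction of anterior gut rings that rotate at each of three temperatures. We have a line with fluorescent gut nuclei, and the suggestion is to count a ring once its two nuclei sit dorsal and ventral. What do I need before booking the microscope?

I need to know whether nuclei report what the whole cells do. They accompany rotation in wild-type C. elegans int2, int3 and int4. Yet in unc-6, unc-40 and madd-2 mutants they can look normal in defective rings, an observation with no frequency attached. Whether that carries over to C. briggsae is an open question.

I'll therefore add a membrane label and establish when these rings normally finish turning at each temperature. Then I'll collect confocal stacks from about 20 temperature-shifted and 20 control embryos at that stage, mounted as I intend for the main experiment. I'll score every ring blind, once by nuclei and separately by cell boundaries against the dorsal and ventral midlines in transverse projections.

Rings that fail to rotate matter most, because agreement in normal rings can't tell me whether nuclei reveal a failure. Direction will need its own time-lapse tracking, begun before rotation.

If the scores agree, failed rings included, I'll use nuclei. If defective rings often have dorsal and ventral nuclei, I'll score the whole series by membranes.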